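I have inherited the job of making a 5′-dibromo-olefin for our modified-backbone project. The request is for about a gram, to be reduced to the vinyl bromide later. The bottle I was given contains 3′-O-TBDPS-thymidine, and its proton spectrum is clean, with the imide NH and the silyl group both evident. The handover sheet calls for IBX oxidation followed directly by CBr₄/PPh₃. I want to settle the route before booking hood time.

Does that free NH need attention? It would on 2′-O-methyluridine or 2′-deoxy-2′-fluorouridine, where this sequence can end mostly in polar material that will not convert further. The suggested cause, still unproven, is that the 2′-substituent favors a sugar pucker that brings the aldehyde within reach of the uracil. For those compounds I would benzoylate N3 before exposing the 5′-hydroxyl.

My compound is thymidine, however. It has no 2′-substituent and goes through both reactions with its base unprotected. Adding a benzoyl would only cost steps and material, so I will follow the sheet.

I will oxidize with 2.5 equivalents of IBX in acetonitrile for two hours, with the bath at 85 °C and a shield in place, then chill, filter and coevaporate with dry acetonitrile. Meanwhile, 2 equivalents of CBr₄ and 4 of PPh₃ get 30 minutes in dichloromethane at 0 °C. The crude aldehyde goes in dropwise and stirs for two hours at room temperature. Aqueous workup, removal of phosphine oxide with cold ether and a column will finish the job.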